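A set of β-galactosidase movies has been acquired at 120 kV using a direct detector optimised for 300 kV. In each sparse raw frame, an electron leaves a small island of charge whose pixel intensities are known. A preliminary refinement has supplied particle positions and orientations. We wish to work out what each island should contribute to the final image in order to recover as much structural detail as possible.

Begin with how charge is deposited. An electron leaves charge Q near its entry point, which we take as the origin. If it scatters back through the sensor, it may leave further charge q centred a distance d away. The centroid then lies at qd/(Q + q). A tail holding a quarter of the charge four pixels away thus causes a whole pixel of error, while the brightest pixel stays put as long as the tail is diffuse.

It follows that compact islands suit centroids, whereas extended ones are better located by their peaks. However, any single point carries undiminished noise power to the highest frequencies, even when misplaced. A count spread across the island has a Fourier transform that falls off at those frequencies, reducing its influence where it is least reliable. This gives the procedure.

1. Form islands from connected, above-threshold pixels in gain-corrected frames.
2. Reconstruct each size with equal event numbers and the same particles and orientations. Set the cutoff where half-map Fourier shell correlation (FSC) declines sharply, starting from five pixels.
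3. Below the cutoff, put one count at the sub-pixel centroid.
4. At or above it, assign 1/N to each of the N pixels. This is the p = 0 case of I^p/ΣI^p, with I the pixel intensity, and is preferable to p = 1 at 120 kV.
5. With all events and fixed alignments, compute the signal-to-noise ratio, SNR = 2FSC/(1 − FSC), and divide by that from centroids alone. Values above one indicate a gain.
6. Redo motion correction and all later stages to obtain better alignments.

Point-only storage requires explicit damping. Flag large islands, use their peaks, and multiply their image's transform by sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)] before summation, measuring SNR and the noise power spectrum, NPS, at equal counts.

The backscatter explanation rests on simulation and the ranking on one detector model, so repeat step 2 with each candidate rule on your camera.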